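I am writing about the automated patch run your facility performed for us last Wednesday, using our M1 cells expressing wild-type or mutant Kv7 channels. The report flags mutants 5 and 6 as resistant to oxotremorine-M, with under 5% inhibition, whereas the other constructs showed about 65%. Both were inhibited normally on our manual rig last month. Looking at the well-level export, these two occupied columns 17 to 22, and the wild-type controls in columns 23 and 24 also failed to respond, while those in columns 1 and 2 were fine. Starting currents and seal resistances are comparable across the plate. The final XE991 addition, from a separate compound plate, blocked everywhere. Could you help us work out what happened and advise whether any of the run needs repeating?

The most likely explanation is that columns 17 to 24 did not receive active oxotremorine-M. Because the wild-type controls there also failed, please treat the resistance flags for mutants 5 and 6 as invalid. That block needs repeating. The XE991 response confirms Kv7 currents and successful delivery of that addition, but it came from a different plate.

The possibilities to check, in order, are:

1. The agonist plate was misfilled, with buffer or too little volume in its last eight columns. The preparation record and residual volumes may show this. Testing any leftover solution on responsive cells is the most direct check.
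2. The agonist transfer skipped those columns or used the wrong source wells. The method file and dispensing log should reveal this, and a dye transfer would verify the correction.
3. The cells in that block lacked a functional M1 response. This is mainly plausible if they shared a separate preparation, in which case fresh cells are needed.

I recommend repeating both mutants with fresh oxotremorine-M at the intended concentration, typically 10 µM, interleaved with wild-type and vehicle controls. If they still resist while neighboring controls respond, the same cell batch should be tested on your manual rig.

Columns 1 to 16 can stand, provided inhibition does not taper toward column 16. The report should be amended, and future runs should require responding controls nearby before flagging resistance.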